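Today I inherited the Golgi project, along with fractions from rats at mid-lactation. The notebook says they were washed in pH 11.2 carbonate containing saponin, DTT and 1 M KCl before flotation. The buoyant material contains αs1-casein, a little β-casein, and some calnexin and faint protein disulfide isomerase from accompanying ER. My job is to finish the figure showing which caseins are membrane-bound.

That faint disulfide isomerase band matters, because a soluble luminal protein should have left. Even fortified carbonate extracts casein-filled organelles incompletely, and the leftovers can float, so I cannot yet trust either casein band. I will give fresh material 30 cold minutes with 0.1% saponin in a micelle-dissociating buffer (25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20), then pellet, wash and refloat it. I expect to lose β-casein and keep some αs1-casein. With only qualitative evidence behind this approach, I must see the isomerase released while calnexin still floats.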